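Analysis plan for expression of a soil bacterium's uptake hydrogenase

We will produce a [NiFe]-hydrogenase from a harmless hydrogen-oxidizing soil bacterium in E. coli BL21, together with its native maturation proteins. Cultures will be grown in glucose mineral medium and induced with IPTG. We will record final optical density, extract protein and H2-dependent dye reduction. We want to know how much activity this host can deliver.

Activity will be estimated across nickel doses, because a single inherited dose could understate the host's capacity through either shortage or excess. Laboratories report different optima for Cupriavidus necator enzymes. The soluble hydrogenase in M9 autoinduction is fully supplied by 1 µM, with no gain or a loss at 25–100 µM. The IPTG-induced regulatory hydrogenase improves up to 100 µM, although replication is limited. The cause of the difference is unknown, so our use of IPTG does not tell us which pattern, if either, our enzyme will follow.

We will grow three independent cultures at each of 0, 1, 25, 100 and 500 µM NiCl2, holding everything else constant. Specific activity will be calculated as rate divided by protein assayed. We will plot it beside final optical density, showing every replicate.

Uniformly low activity will prompt checks of induction, iron, harvest and lysis. We would then try the permease HoxN1 with a new dose series, without assuming that it helps this enzyme.

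We will report the host's performance at the lowest dose that combines full activity with acceptable growth.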